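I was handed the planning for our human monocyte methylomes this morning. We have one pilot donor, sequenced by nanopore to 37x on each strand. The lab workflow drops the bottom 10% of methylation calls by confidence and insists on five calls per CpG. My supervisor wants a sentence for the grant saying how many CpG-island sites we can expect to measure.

My instinct is to scale coverage by 0.9 and promise nearly everything. That assumes failures land evenly, though. Some sites, apparently mainly unmethylated, probably confuse the caller in almost every read, so even extra flow cells might rescue few.

I'll pencil in a 10% island loss. Support for that number is narrow, so the pilot must settle it. Using one genome-wide threshold, I'll export total and passing calls per position. Then, separately for islands, promoters and GC bins, I'll find the share of all sites that began with at least five and ended below five. Those that never had five get their own column.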